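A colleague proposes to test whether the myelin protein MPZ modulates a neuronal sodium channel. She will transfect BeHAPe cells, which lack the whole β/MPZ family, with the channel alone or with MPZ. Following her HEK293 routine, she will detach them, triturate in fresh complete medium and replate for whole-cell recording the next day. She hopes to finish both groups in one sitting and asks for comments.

The resuspension step needs changing. Fresh medium leaves BeHAPe cells too blebbed to record from, while conditioned medium preserves a smooth surface, and adding MPZ back is no guarantee against blebs. She should grow the line to confluence in IMDM with 10% fetal calf serum, wait another week, then filter the medium at 0.22 µm and refrigerate it. Trituration is more likely than not an extra trigger and should be softened. One sitting is optimistic, as throughput stays low regardless. I recommend rescheduling, with both groups washed, resuspended and replated in conditioned medium.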